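Dear colleague,

A double-alanine mutation is meant to reveal whether a protein can work without binding the six ATG8 autophagy proteins. One confirms that binding to a single family member has gone, sees normal function, and declares binding dispensable. But the mutant may still hold most of the others, possibly by contacts beside the mutated motif.

The general trap is to certify a loss in one setting and rely on it in another, where what survives is enough. That brings me to your proposal.

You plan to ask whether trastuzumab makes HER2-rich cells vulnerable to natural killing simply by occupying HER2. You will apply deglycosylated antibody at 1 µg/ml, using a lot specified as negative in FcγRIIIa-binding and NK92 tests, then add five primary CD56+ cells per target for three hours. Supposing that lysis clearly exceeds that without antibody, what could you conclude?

Your missing glycan corresponds to the two alanines, and the lot's tests to the one partner examined. The far more sensitive primary cells are the partners nobody checked. You could therefore announce an Fc-independent effect that the Fc itself produced.

You could conclude only that the preparation promotes killing. Deglycosylated trastuzumab ordinarily does so with these effectors, at about 200 times the parent's dose, attaining some 40% of the parent's lysis at your concentration. Many weak Fc contacts may act together, although about 0.5% glycosylated contaminant could look the same.

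Please check purity, and titrate both forms in tenfold steps to 1,000 ng/ml within each donor. Include antibody-treated targets without effectors, and add F(ab')2 fragments and CD16 blockade. If occupying HER2 is enough, the extra killing should appear with the fragments and survive the blockade.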